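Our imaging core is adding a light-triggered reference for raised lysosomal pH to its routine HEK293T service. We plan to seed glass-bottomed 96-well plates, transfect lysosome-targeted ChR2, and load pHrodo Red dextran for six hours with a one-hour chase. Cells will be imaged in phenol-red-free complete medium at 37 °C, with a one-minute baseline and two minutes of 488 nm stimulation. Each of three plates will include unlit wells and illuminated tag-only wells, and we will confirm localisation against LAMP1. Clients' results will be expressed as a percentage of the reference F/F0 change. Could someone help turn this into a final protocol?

A reference must move pH in a known direction, so what is the net effect of opening this channel while the V-ATPase is still pumping? Proton conductance suggests a leak, and the actual outcome had to be determined experimentally. In HEK293T cells, lysosomal ChR2 tends to acidify the lumen over one to two and a half minutes, raising pH only when the pump is blocked. Cation efflux may ease the voltage opposing the pump, though that is unproven. Your pHrodo would probably brighten, reversing the sign of clients' percentages.

I would transfect mCherry-tagged lysosomal NpHR3.0 with lysosomal pHluorin instead, and omit the dextran. Record the one-minute baseline with dim 488 nm light, then stimulate at 594 nm for up to three minutes. Keep your planned controls and read clients' wells with the same reporter, using background-subtracted F/F0.

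The evidence for these directions is thin, so confirm on the first plate that pHluorin brightens while illuminated tag-only wells stay flat.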